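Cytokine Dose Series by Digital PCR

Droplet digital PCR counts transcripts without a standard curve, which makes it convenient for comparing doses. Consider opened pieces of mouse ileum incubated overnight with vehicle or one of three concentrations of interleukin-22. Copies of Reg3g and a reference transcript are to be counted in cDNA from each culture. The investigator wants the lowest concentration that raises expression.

An instrument can count only what reaches the lysis tube. During overnight incubation, ileal villi separate from the wall and carry their epithelial and immune cells into the medium. They may contain the whole measurable response. A curve built from the intact piece alone can therefore stay level at active doses, while the wall provides ample RNA and reference copies. Each culture must yield two samples.

1. Prepare 1-cm pieces and classify them by the presence of a Peyer's patch. Give every treated piece a vehicle control of the same class from the same animal. Villi from pieces with patches can react more strongly, so an uneven allocation can imitate a dose effect.
2. End the incubation on ice. Remove each piece and rinse it gently in cold PBS, retaining the liquid.
3. Transfer all the medium with a wide-bore tip. Add the tissue rinse and a rinse of the well.
4. Centrifuge at roughly 500 × g for five minutes at 4 °C, and reserve the supernatant for protein measurements.
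5. Lyse the sedimented villi at once. Any wash requires another centrifugation.
6. Homogenize the wall in a different tube.
7. Divide target copies by reference copies, then divide each treated ratio by its matched control ratio. Plot a curve for each fraction and patch class, with animals as replicates.

The fractions are kept apart because transcripts from unresponsive tissue dilute an induction. Both are assayed because the responding site varies with the stimulus and cannot be deduced from receptor staining.

These centrifuge settings are provisional. Inspect a trial pellet for villi, and extend the spin if fragments still float. Compare pellet RNA quantity and integrity across doses, since treatment may affect detachment or survival. Should all curves remain level, examine earlier times and confirm that the cytokine is active. In brief incubations with little shedding, the pellet is less important.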